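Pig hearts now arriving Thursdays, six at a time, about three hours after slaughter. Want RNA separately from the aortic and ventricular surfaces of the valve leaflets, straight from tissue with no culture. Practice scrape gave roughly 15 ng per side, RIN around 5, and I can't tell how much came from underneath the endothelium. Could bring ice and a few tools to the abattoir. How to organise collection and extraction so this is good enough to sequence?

I'd dissect at the abattoir, since warm transport probably costs you most.

1. Excise leaflets promptly, rinse in cold PBS, notch for orientation and transport on ice.
2. Replace scraping with a freeze-off: sandwich blotted leaflets between coverslips, briefly touch each with a dry-ice-chilled rod, and peel. Practise first. Otherwise, use one light swab stroke per side.
3. Lyse immediately in RLT with β-mercaptoethanol, pooling three leaflets per side per pig, and freeze.
4. Extract on micro columns with DNase, eluting in 14 µl.
5. Compare CDH5 and COL1A1 against whole leaflet by qPCR, and section stripped leaflets to check depth.
6. Use a low-input, random-primed kit with pig-compatible rRNA depletion. Even 15 ng at RIN 5 is workable, ideally with DV200 above 50%. Analyse sides paired by pig.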